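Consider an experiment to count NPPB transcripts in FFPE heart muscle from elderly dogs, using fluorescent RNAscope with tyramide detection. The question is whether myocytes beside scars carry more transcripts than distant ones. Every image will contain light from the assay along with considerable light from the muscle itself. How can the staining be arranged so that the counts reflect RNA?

Recorded brightness is tissue fluorescence plus deposited dye. Photobleaching in alkaline peroxide can remove both, so it belongs before dye deposition. That seems to permit bleaching at the outset, yet doing so before hybridization impairs staining, an effect known only informally and still unexplained.

This leaves the middle of the assay: hybridize, run AMP1–3, bleach for 30 minutes, rinse well, then add HRP and fluorophores. Human kidney tumors give countable spots this way, while dog heart remains unproven. Adopt this order if control sections show less background than unbleached neighbors, with specific counts preserved.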